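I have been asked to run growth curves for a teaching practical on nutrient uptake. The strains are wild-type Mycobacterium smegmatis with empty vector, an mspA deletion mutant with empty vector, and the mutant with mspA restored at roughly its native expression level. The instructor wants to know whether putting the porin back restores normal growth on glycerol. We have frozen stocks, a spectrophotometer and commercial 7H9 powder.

Porin rescue in 7H9 makes me pause over the trace metals. In a slow grower with conditional ESX-5 expression, MspA can make the medium's ordinary copper or zinc inhibitory, even before repression. With such a strain I would omit both, since removing copper still leaves the zinc.

But my organism is M. smegmatis, which has no ESX-5 system. MspA is its own porin, and I am only returning it to the level at which this species routinely grows in 7H9. The commercial powder will do.

I will prepare one batch with glycerol and detergent, and use the same antibiotic for all three strains. I will wash exponential-phase precultures, start independent triplicates at equal density, and read OD600 every few hours. The slope of ln(OD600) against time during exponential growth gives the growth rate, and ln 2 divided by that slope gives the doubling time. If the mutant is slower and the complemented strain matches wild type, I will tell the instructor that complementation works.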